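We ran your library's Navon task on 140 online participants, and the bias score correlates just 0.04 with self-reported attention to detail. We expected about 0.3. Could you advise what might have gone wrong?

Quite possibly nothing went wrong. Response time tasks and questionnaires usually correlate weakly, so 0.3 was optimistic. Your 95% interval is roughly -0.13 to 0.20.

Low reliability could also hide a relationship, so calculate the bias score's split-half reliability and the questionnaire's alpha first. Even with good split-half values, Navon bias fluctuates between days, so retest reliability matters more here. A typical retest value of 0.4 and an alpha of 0.7 would shrink a true 0.3 to about 0.16, which takes around 300 people to detect.

Then check that files were matched by ID, reverse-keyed items were scored correctly and near-chance performers were excluded. Slower responses on incongruent trials would suggest the task worked.

If those checks pass, report the null with its interval and that limitation. Next time, doubling the trials would help poor split-half reliability but leave the fluctuation. Consider adding an embedded figures test or Kimchi-Palmer shape matching, which appears more stable but measures a different bias.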